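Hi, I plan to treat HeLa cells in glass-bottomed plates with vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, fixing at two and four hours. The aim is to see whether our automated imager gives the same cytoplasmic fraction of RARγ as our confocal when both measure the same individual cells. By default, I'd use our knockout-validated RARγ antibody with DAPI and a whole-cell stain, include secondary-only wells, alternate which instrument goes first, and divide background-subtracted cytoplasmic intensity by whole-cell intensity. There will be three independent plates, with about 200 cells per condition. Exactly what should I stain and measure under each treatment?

The quantity being tested is the difference between two measurements of the same fixed cell, so the treatments serve only to supply varied cells. TNF with cycloheximide and z-VAD induces necroptosis in cells that express RIPK3, which HeLa cells generally lack. That would matter for a claim about necroptosis, but instrument agreement does not depend on which pathway is active. Phospho-MLKL or cleaved caspase staining would therefore add nothing to this comparison.

An intensity fraction requires specific signal and credible compartment boundaries. Knockout validation and secondary-only wells address the first, while DAPI and the whole-cell stain supply the second. Taking a ratio cancels differences in gain, fixation prevents redistribution between acquisitions, and alternating the order balances bleaching.

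Such fractions work best in flat, adherent cells, and TNF plus Smac mimetic may cause some to round up or detach. Cells lost before imaging are absent from both datasets and cannot bias the pairing. Rounded cells may read differently if the imager collects more out-of-focus light, but that is a real disagreement of the kind the experiment is meant to detect. The treatments might also move RARγ only slightly. This would be evident in the confocal values and would limit the range covered without invalidating the paired differences.

None of these risks calls for a change, so the plan should go ahead as written. Under all three treatments, at both times, stain for RARγ with DAPI and the whole-cell stain. For each matched cell on each instrument, define cytoplasm as the whole-cell mask minus the nucleus, and divide its background-subtracted integrated RARγ intensity by that of the whole cell. Plot the difference between instruments against their mean, and report bias and limits of agreement over the observed range, treating the three plates as the independent replicates.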